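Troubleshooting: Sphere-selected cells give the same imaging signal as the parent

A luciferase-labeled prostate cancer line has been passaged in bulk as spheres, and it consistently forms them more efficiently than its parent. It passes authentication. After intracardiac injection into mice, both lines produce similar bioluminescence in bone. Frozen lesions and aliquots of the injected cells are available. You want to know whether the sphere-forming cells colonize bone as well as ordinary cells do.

Measure the selected cells' share of the inoculum and of each bone lesion before interpreting the signal. Sphere culture can carry parental-like cells along for months, and these may produce almost every lesion. Both populations emit light and share an authentication profile, so neither check tells them apart.

1. Find a heritable difference. Compare the lines by DNA-content flow cytometry and copy-number profiling. Sort any distinct peaks and profile them separately, since bulk DNA averages the populations. Avoid relying on surface markers that cells switch on and off. If no natural marker exists, consider repeating the experiment with characterized, barcoded clones.
2. Measure the batch actually injected, because another passage may have different proportions. For a ploidy marker, exclude doublets and confirm that a suspected near-tetraploid G1 peak has its own G2/M peak at twice the signal. For barcodes, with one per cell and all clones tagged, divide selected-clone reads by total barcode reads.
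3. Measure every accessible lesion separately. Keep tissue unfixed and reserve some for DNA. For cytometry, mince the rest in 0.1 M citric acid with 0.5% Tween-20, pass it through 50 µm mesh and stain with DAPI. Leave mouse nuclei, which peak below human lymphocytes, out of the denominator.
4. Compare each lesion with the inoculum. This is the deciding step. If selected cells were common at injection but are scarce in bone, the signal mainly reflects other cells.
5. Check a second marker. An amplification unique to parental-like cells, when found in lesions, favors their outgrowth over chromosome loss by selected cells.

Assign colonization only to populations you recover. If composition cannot be measured, report that the mixed line colonized bone and that the cells responsible are unknown.

Evidence on how often takeover happens is thin, and depletion shows a disadvantage only in that mixture and host. To test colonization alone, purify the selected cells, retest sphere formation and inject them separately.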